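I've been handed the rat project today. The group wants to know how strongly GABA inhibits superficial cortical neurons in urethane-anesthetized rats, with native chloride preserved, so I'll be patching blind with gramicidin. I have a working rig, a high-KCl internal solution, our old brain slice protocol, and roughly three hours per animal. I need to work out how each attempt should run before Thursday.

What matters most is when I give up on a cell. Our slice protocol allows an hour, but in living mouse cortex, warm, newly mixed gramicidin at 80 μg/mL opens the worthwhile patches in about 10 minutes. Anything still over 100 MΩ then is said never to become usable. If rats behave similarly, my patience would cost 50 minutes per dead end.

I can't tell whether warmth, freshness or dose matters most, so I'll copy all three. I'll heat the internal to 37 °C, dilute in the 4 mg/mL DMSO stock fiftyfold, vortex for 40 seconds, sonicate for 20, and fill straight away.

Once sealed, I'll run a stopwatch and check a −10 mV step every half minute. Dividing 10 by the peak in nA gives MΩ, so I need a steady transient larger than 0.1 nA. If it's smaller at 10 minutes, I'll pull out.

Still, this is one lab's rule of thumb from mice. I'll chart every early attempt. If hardly any open, I'll remix first. If they open only just in time, I'll sit with a few slow ones and move my limit only if they give real recordings.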